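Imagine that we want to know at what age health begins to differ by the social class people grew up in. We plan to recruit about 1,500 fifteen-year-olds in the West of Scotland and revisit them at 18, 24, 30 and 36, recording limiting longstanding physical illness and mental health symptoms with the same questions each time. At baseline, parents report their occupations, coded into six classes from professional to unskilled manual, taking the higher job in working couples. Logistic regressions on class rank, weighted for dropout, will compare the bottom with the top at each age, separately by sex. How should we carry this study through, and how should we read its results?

Let's follow what each step does besides its intended job. Coding the higher occupation compresses family circumstances, which could blur a gradient. To hide a substantial one, however, class would have to track income and education poorly, which is unlikely. It also directly matches our question.

Ranking lets all six classes inform the comparison, but assumes a steady trend in log odds. Only marked curvature would mislead us, and class-specific prevalences will show that. Weighting repairs dropout predictable from recorded information, at some cost in precision. Including earlier health, class and sex should limit the remaining bias.

So we can proceed as planned. We score each class at the midpoint of its cumulative population share, keep that baseline rank fixed, and estimate the bottom-versus-top odds ratio for each outcome, age and sex. We plot these with intervals and absolute prevalence differences, and test class-by-age interactions allowing for repeated observations. We read a gap that appears and persists as inequality emerging between those visits. The first significant result is only when we could detect it, especially for uncommon physical illness, and a gap already present at 15 began at or before that age.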